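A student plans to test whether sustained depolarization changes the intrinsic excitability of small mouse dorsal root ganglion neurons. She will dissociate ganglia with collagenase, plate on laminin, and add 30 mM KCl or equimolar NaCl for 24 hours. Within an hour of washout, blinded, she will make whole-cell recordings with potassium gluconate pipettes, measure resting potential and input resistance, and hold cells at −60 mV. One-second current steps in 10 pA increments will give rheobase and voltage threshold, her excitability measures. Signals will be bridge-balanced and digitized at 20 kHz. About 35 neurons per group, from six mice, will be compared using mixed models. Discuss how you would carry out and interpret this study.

Adding KCl raises osmolarity and chloride as well as depolarizing the neurons, but equimolar NaCl matches both. Recording after washout removes the immediate effect of potassium on membrane potential. Some adaptation might reverse within the hour, although that would mainly shrink a difference. The gluconate junction potential, roughly 15 mV, affects absolute voltages but should be the same in both groups when they are recorded in the same solutions.

Treatment could also shift resting potential, changing both the distance to threshold and sodium channel availability. Holding at −60 mV gives the groups a common starting point, while the separate resting potential and input resistance measurements help explain any change in rheobase. Bridge balance and 20 kHz sampling are adequate for measuring threshold.

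The harder issue is whether the two chosen measures represent excitability equally well in treated and control cells. Both describe the first action potential. Small sensory neurons range from firing once to firing sustained trains, and that behaviour depends on sodium channel inactivation and recovery, and on potassium currents that build up after spiking begins. A day of depolarization could alter these processes with little effect on the first spike. A treated neuron might then match a control in rheobase and threshold, yet fire once where the control fires repeatedly. Steps ending near rheobase would miss this, and unchanged values could be mistaken for an absence of plasticity.

She should keep the design with one addition: continue the one-second steps above rheobase, to roughly three or four times its value, and analyse spike number against injected current as a further excitability measure. It is uncertain whether repetitive firing will change, but fairly clear that the present measures risk missing such a change. Without the addition, a null result would support only unchanged spike initiation.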